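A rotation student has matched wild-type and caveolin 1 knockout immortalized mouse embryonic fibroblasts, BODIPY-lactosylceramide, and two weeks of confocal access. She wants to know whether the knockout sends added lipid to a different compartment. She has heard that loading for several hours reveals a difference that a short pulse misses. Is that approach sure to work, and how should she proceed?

**1. Can long loading really reveal something that a pulse misses?**

Yes. In at least some lines of this type, knockouts accumulate the lipid in late endosomes or lysosomes after hours, while wild-type cells gather it near the nucleus. At 15 minutes they look alike. The effect occurs with BODIPY-lactosylceramide, BODIPY-GM1 and unlabeled GM1. It is not guaranteed in her pair, because results differ from lab to lab, so she should begin with one probe.

**2. What should that first experiment involve?**

She should load both lines with 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C, wash, and chase for 1 hour at 37 °C. She then images live with 20 nM LysoTracker Deep Red. Parallel dishes receive probe on ice or for 15 minutes of uptake. Agreement in those controls argues against a large labeling imbalance, though a small uptake difference could still add up over hours.

Using coded images, she scores the fraction of each cell's BODIPY signal that overlaps LysoTracker after short and long loading. If labeling is comparable but the lines differ early or never, she should not assume a late sorting defect.

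**3. What follows if knockouts show extra overlap only after long loading?**

To rule out a tag artifact, she can give both lines 5 µM unlabeled GM1 with 0.2% BSA for 3 hours at 37 °C. She stains with 0.5 µM Nile red and 20 nM LysoTracker Deep Red and compares lysosomal inclusions, using unloaded cells as the baseline. This stain does not identify the stored lipid.

Restoring caveolin 1 tests its role, and expression should stay near endogenous levels because excess protein can mislocalize. Attributing the effect to caveolae requires a second perturbation, such as cavin 1 loss, to reproduce it. With a positive pilot, she should keep the long protocol and start the rescue.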